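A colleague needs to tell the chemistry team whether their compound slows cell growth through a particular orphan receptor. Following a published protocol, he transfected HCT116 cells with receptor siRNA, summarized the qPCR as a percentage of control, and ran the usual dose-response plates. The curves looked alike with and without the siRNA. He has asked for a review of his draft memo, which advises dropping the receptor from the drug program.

Hold the memo until you have established that these cells express the receptor. Silencing an absent target would also leave the curves alike, and percentages conceal a faint starting signal.

Take HCT116 vehicle controls from several unrelated RNA-seq datasets and compute 1,000,000 × receptor value / protein-coding total. Results consistently below about one, with the housekeeping gene TBP readily detected, suggest that the receptor is missing, whatever the protocol implies. Unless your own stock shows convincing expression, repeat the experiment in a line that does. Cells lacking the receptor cannot reveal its value as a drug target.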